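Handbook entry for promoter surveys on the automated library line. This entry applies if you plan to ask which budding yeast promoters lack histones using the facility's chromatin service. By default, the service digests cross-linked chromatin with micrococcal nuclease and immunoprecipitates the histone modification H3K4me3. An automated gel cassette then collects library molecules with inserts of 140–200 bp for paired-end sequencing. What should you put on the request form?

1. Request an antibody against core H3 or H4. In cross-linked yeast, many promoters that appear unoccupied yield short, histone-associated fragments, and H3K4me3 immunoprecipitation misses them. A negative with that antibody does not show depletion.

2. Order a very light digest and another with at least tenfold more enzyme. The short-fragment signal is strongest with light digestion.

3. Have the cassette bypassed or widened to retain inserts under 140 bp. No analysis can restore molecules that the instrument discards.

4. Set depth using fragment count × 170 / mappable genome size. For 12 Mb, ask for far more than 17 million fragments overall and 92,000 short ones from the light digest. Those amounts correspond to 240 and 1.3 per nucleosome and still lose at least half of callable positions.

5. Ask for separate start-site profiles of inserts under 140 bp and of 140–200 bp, each scaled to its own total. A combined track conceals the short class.

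6. Record light-digest short-fragment peaks within troughs as histone-associated DNA. If deep data show none, use the standard analysis.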